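Dear student,

Counting broken axons and missing cells is meant to reveal whether neurons are damaged. In young adult worms making human APOE4, it misses the harm to egg-laying neurons, whose axons grow crooked but remain continuous. Why they do so is unknown.

Sampling culture medium is likewise meant to reveal whether young brain organoids activate thyroid hormone. It can come up empty although the enzyme is present, perhaps because the cells hold on to the product or break it down. In each case, detection carries a condition that the real process needn't meet.

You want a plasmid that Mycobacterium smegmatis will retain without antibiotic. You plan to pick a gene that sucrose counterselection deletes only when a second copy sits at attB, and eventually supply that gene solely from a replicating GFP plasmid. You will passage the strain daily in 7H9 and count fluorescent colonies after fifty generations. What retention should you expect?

Your way of picking the gene carries a hidden condition too, so it can overlook mutants that live happily. The axon had to snap, the hormone had to escape, and your null has to arise, compete and endure sucrose. If the second copy only eases that passage, cells that shed your plasmid will keep dividing. Retention could therefore be high, or no better than an ordinary plasmid's, and I can't give you odds.

Needing a second copy to obtain a deletion is different from needing it to grow. Before building anything, try displacing the attB copy with an empty vector bearing another marker, using the same quantity of gene-carrying vector as a control. Select for the newcomer alone and confirm that the resident has gone. If nulls come readily, change genes. Expect the gene to enforce retention only if the control exchanges and the empty vector fails.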